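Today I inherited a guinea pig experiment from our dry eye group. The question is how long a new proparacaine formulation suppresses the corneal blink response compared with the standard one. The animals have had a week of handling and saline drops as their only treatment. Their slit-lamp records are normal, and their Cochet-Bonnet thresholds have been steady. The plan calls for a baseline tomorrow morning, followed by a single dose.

Is tomorrow too soon for a baseline? It would be during benzalkonium chloride and scopolamine induction, when an injured, numb cornea around day 10 turns hypersensitive by about day 21. These animals have received only saline, however, so there is no such injury or reversal to wait out.

I will take the baseline as planned, randomize, give the masked drops, and repeat the filament test at fixed intervals until sensation returns. A temporary fall in sensitivity can be read in the ordinary way, as the anesthetic working.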